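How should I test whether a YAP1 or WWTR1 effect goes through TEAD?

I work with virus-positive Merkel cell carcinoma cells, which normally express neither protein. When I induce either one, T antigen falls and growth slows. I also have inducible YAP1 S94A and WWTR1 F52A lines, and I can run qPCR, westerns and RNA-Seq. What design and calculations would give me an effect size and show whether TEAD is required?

Best answer: Measure every construct against induced GFP. Dividing wild-type by mutant is tempting, but these mutants can raise T antigen, for unknown reasons. Wild-type roughly halves the transcripts, so a hypothetical 1.5-fold rise with the mutant would make twofold repression look threefold.

1. Make a GFP line in the same vector, and grow every line with and without inducer. Choose replicate numbers from pilot variance, since qPCR can miss a twofold decrease.

2. Take RNA around day 3, before viability drops. Measure protein, viability and EdU around day 6. Dissociate enzymatically, because wild-type cultures clump tightly.

3. Verify that only wild-type induces CCN1. A mutant with flat CCN1 and normal growth may still alter T antigen.

4. Calculate L = log2(induced/uninduced) per line. Report W = L(wild-type) − L(GFP) and M = L(mutant) − L(GFP) separately, with two-sided tests. This step matters most.

5. Read both signs. Negative W with zero or positive M supports TEAD-dependent repression, and positive M shows that the mutant has its own activity. Similar shifts suggest TEAD independence or overexpression stress. Check that the blots agree.

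6. For RNA-Seq, contrast each construct with GFP, using cutoffs such as twofold and adjusted P ≤ 0.05. Drop a wild-type hit only if the mutant moves it the same way.

7. To link large T loss to arrest, restore it from a constitutive promoter, include an RB1-binding-defective version, and confirm maintained levels by western. With YAP1, expect partial rescue that needs RB1 binding, with clumping unchanged.

Expect WWTR1 to suppress growth less than YAP1. Avoid claiming direct repression, since TEAD dependence does not prove it and the viral control region lacks a consensus TEAD motif. Support for the mutant-driven rise comes from very few lines, so establish its size in yours. These expectations are untested in virus-negative tumors and may fail where YAP1 is already expressed.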